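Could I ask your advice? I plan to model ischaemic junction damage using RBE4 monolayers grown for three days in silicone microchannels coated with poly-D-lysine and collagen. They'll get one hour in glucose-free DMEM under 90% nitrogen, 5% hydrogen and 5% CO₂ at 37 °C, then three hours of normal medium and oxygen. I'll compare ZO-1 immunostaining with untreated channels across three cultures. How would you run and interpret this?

I start with what actually leaves the channel. Glucose washes out with several gentle volume exchanges, but silicone stores oxygen and returns it to the medium. A slab a few millimetres thick takes roughly tens of minutes to empty, which could shorten the hypoxia appreciably. Inside the gassed chamber, though, its permeability also lets oxygen escape, so I expect a milder insult rather than none.

Next I follow ZO-1, which could move into the cytoplasm, be degraded or leave with dead cells. Death would explain widespread border loss only if a sizeable fraction of cells died or detached. RBE4 cells are fairly tolerant, and one hour of deprivation with three hours of recovery is unlikely to do that, although it can rearrange junctions.

I would use thin devices wholly inside the chamber, pre-equilibrate the glucose-free medium and check the channel oxygen time course once. Controls should be confluent and receive matching exchanges with normal medium. I would add a fixable dead-cell dye before fixation, count nuclei, and measure ZO-1 border continuity and the border-to-cytoplasm ratio. I expect modest fragmentation and redistribution in a largely living monolayer, which I would read as junction disruption after deprivation and reoxygenation. Claiming barrier leakage would require a tracer measurement.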